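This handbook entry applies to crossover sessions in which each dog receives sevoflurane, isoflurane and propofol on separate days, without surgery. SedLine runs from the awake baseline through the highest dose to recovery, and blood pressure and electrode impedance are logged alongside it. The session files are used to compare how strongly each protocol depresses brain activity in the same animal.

1. Save raw EEG, suppression ratio and muscle activity with the artifact percentage. A motionless dog's suppressed EEG is sometimes labeled artifact, so the label cannot be interpreted alone.
2. Do not apply an automatic artifact cutoff. It seems evenhanded, but could strip the deepest periods from just one arm. Artifact at peak suppression may run well above awake levels on sevoflurane and below them on the other two drugs. This pattern is unexplained and thinly supported, so check it in pilot sessions.
3. Open every flagged stretch. Keep nearly flat EEG with little muscle activity and acceptable impedance, because it probably shows suppression. If the dog is still anesthetized, check dose and blood pressure. Strong muscle activity points to movement, and poor impedance points to an electrode.
4. Examine the unflagged stretches too, because an almost fully suppressed trace can carry little artifact.
5. Verify the monitor's ratio against 100 × suppressed time / total time from the waveform, which gives a measure independent of the flags.
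6. Summarize each dog on each drug with and without exclusions, and state the time lost. This reveals whether cleaning created a drug difference.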